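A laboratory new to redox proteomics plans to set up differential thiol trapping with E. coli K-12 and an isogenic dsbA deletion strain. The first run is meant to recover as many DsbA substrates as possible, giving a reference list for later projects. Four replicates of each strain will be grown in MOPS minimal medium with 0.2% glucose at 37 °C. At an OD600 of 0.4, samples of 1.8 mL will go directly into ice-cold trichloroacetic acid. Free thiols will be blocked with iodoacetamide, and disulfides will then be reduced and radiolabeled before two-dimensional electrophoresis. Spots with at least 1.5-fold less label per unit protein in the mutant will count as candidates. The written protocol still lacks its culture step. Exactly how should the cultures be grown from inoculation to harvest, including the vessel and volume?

Would ordinary shaken flasks do? They would give reproducible growth, but I need substrates to stay reduced in the mutant, and I should check that first.

What could hide a true substrate? Periplasmic cysteines can oxidize slowly without DsbA, helped by oxygen and trace metals. A protein that is 100% oxidized in wild type and 70% in the mutant gives 100/70, or about 1.4-fold, and misses the cutoff. Minimal medium removes cystine as an oxidant, and acid stops oxidation after harvest, but neither prevents air oxidation during growth.

Would restricting oxygen disable DsbA in the wild type? I doubt it, because DsbB can use menaquinone, and glucose supports fermentative growth.

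Could it create false candidates? Expression will shift, but both strains share the conditions, and label is normalized to protein. I might lose some aerobically expressed substrates, though I judge background oxidation the larger risk to a long list.

How, then, would I grow them? I would use oxygen-limited cultures. Inoculate four separate colonies per strain into 5 mL each of the stated MOPS glucose medium and grow overnight at 37 °C. Dilute about 1:100 into fresh, prewarmed medium and completely fill sterile, nominally 15 mL glass screw-cap tubes that fit the photometer, leaving no headspace. Seal and incubate at 37 °C without shaking, with a sterile glass bead inside so that inversion resuspends the cells before each reading. Respiration will deplete the dissolved oxygen.

What needs care? I would read density through the unopened tube, calibrated against a standard cuvette. At an OD600 of 0.4, I would open it and transfer 1.8 mL into the ice-cold acid within seconds.

How sure am I? I am moderately confident that this will recover more substrates than shaken flasks, though I cannot predict how many more.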